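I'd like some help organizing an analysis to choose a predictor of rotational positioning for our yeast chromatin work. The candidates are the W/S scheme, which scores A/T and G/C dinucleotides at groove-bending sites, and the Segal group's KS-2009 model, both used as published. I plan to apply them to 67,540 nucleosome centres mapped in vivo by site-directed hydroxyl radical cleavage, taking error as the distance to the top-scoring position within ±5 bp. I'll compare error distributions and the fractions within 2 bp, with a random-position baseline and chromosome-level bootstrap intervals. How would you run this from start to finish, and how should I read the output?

Run it as a paired comparison, and choose the model that places more centres within 2 bp.

1. Match the coordinates to their genome build and extract enough flanking sequence for all 11 candidate positions.
2. Score both models, using consistent dyad indexing and a fixed rule for ties.
3. Plot signed errors to catch offsets, then absolute errors.
4. Resample the 16 chromosomes a few thousand times, calculating the difference between models in each resample.

Random guessing gives 5/11, or 45%, within 2 bp and a mean error of 2.7 bp. A useful model will beat this and peak near zero, while errors of 4–5 bp indicate roughly opposite rotational phase. If the interval for the difference spans zero, take the simpler W/S scheme.

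Could cleavage bias pick the winner? It would have to shift many centres by several bases towards one model's predictions. Local cleavage preferences should move centres only a base or two within a 10 bp helical repeat, and neither model was fitted to this map, so it is a sound benchmark.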